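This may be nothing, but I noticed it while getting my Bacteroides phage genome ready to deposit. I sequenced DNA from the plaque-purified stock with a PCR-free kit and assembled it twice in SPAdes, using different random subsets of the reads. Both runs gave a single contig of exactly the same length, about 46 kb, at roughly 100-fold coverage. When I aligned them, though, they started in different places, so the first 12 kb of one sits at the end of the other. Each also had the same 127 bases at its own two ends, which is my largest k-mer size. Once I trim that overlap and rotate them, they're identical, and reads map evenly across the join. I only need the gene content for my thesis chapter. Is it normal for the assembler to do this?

Yes, that's normal, and it indicates a complete genome. SPAdes found a circular path, opened it at an arbitrary point, and repeated one k-mer at the ends. The packaged DNA is probably linear, since terminal repeats and circular permutation both assemble as circles, but you don't need the physical ends for gene content.

Before depositing it:

- Keep just one copy of the 127 base overlap.
- Rotate the sequence to start in a gap between genes, conventionally upstream of the terminase genes or matching a close relative, so that no gene is split.
- Annotate that final version, for example with Pharokka.

In your chapter and submission, say that it assembled as a circular contig, the start was chosen by convention, and the termini weren't determined.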